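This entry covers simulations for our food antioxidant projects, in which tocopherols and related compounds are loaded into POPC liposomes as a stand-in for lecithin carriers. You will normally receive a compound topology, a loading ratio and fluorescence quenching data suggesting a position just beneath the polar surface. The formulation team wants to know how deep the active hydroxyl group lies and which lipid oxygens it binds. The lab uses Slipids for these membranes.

Use the original Slipids for compounds near the esters, and confirm that choice against the 2020 update as follows.

1. Simulate unloaded bilayers with both, keeping all settings equal and cutoffs at 1.4 nm, so that differences reflect the parameters.
2. Obtain S = ⟨3cos²θ − 1⟩/2 for every hydrogen, θ being the C–H tilt from the normal. Average absolute errors against NMR by region. The update improves headgroup and glycerol but makes sn-1 about four times worse, which a pooled score disguises.
3. Compare the paired hydrogens on sn-1 C2 and C3. Gaps over 0.02 reveal the update's artificial splitting.
4. Subtract the sn-1 ester's mean distance from the center from that of sn-2. Require a positive value beyond block-averaged uncertainty, because level esters, as in the update, suggest a distorted backbone.
5. Check thickness against experiment, but never decide by area per lipid, since both versions pass.
6. Rerun chain-specific binding results with both. This advice rests on sparse pure-POPC evidence and a structurally reasoned offset, and the original remains weak for glycerol contacts.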